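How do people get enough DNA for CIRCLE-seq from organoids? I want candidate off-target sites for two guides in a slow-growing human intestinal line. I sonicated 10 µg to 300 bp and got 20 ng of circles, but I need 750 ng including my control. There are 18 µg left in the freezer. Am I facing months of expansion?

Possibly not, so try a fragmentation enzyme first. Scaling up your 0.2% recovery would take 375 µg, but that percentage may owe a lot to the sonication. Enzymatically cut DNA can return several percent as circles, perhaps because its ends accept adapters more readily. Support for this is limited, so let a trial aliquot decide.

Move 4 µg into buffer without EDTA, which inhibits the enzymes. Use a brief time course on spare organoid DNA to find the digestion that averages 300 bp. The rest stays the same: end repair, A-tailing, stem-loop adapter ligation, lambda exonuclease plus exonuclease I, USER plus polynucleotide kinase, circularization at 5 ng/µL, and Plasmid-Safe DNase.

Then divide nanograms out by nanograms in. Your total requirement is 750 ng divided by that number. At 5%, for example, it would be 15 µg, which you already own. Expand the organoids only if the answer exceeds your stock.

Better yield does not establish equal sensitivity, and you should still confirm candidates by amplicon sequencing against unedited organoids.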